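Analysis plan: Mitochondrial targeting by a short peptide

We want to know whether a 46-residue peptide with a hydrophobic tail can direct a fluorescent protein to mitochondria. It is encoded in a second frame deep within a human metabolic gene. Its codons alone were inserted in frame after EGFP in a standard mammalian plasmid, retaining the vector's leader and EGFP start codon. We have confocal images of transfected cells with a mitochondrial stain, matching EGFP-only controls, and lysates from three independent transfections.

We will analyze the existing samples by standard colocalization. Native upstream sequence becomes a concern when an internal small ORF must initiate at its own start with only its Kozak context. Ribosomes may then pass it by, and restoring the leader can rescue plasmid expression despite added AUGs, even when extracts favor the short design. Here, translation begins at EGFP's established start and continues into the peptide. Recognition of the peptide's own start is unnecessary, so no leader variants are required.

First, an anti-GFP immunoblot will check that the fusion is intact and runs about 5 kDa above EGFP. Next, an analyst blinded to construct will outline cells, subtract background, and exclude saturated images. We will calculate the Pearson correlation between the two channels in each cell's cytoplasm, comparing cells of similar brightness.

Values will be averaged within each transfection, and we will report the paired difference from EGFP alone with its confidence interval. A consistent increase with visible mitochondrial enrichment will support targeting by the peptide. It will not establish that the endogenous ORF is translated.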